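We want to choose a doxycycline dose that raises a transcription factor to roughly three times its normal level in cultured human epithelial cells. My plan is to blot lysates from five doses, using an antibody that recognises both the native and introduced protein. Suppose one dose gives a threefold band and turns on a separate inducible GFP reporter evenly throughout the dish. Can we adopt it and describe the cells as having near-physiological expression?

Look at the factor in individual cells before adopting that dose. In the fat body of adult female flies, activated AOP accumulates strongly in roughly a quarter of nuclei even though its driver expresses GFP evenly. Your cultures might hide a similar split, which a blot would average away.

1. Grow several induced and uninduced cultures alongside those for blotting, and immunostain the factor itself. This matters most, and it needs doing at each candidate dose.

2. Locate cells by DAPI so that dim ones are counted, and measure them all with identical imaging settings.

3. Compare the induced and uninduced distributions. Calculate the responding fraction, f, and see how much it changes when you move the cutoff. If the whole population shifts together, threefold is a reasonable per-cell estimate.

4. If only a subset responds, measure its whole-cell intensity relative to uninduced cells. Nuclear brightness can differ from total protein.

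5. Try R = [B − (1 − f)r]/f, where B is the blot ratio, R is the responders' ratio, and r is the other cells' level relative to baseline. This assumes similar cell sizes and starting levels. Supposing a fifth responded and the rest were unchanged, your threefold band would mean elevenfold in the responders.

6. Keep R only if it matches the whole-cell intensities. Overlooked induction in dim cells inflates it, while unresponsive material in the lysate that is missing from your counts lowers it.

On the blot you describe, your report could say, "This dose raised mean protein abundance threefold." The claim that "cells expressed near-physiological levels" would outrun both the blot and the GFP. Choose a dose at which staining puts most cells near your target. If none does, drop that description and report the culture average with the responding fraction and intensity distribution.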